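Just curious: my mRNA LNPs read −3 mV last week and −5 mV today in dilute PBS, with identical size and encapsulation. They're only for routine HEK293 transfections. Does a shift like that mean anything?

No, a shift from −3 to −5 mV is within normal measurement scatter. Zeta potential readings on the same LNP sample commonly differ by a few millivolts, and both of yours say that the particles are close to neutral. That is expected at pH 7.4, where the ionisable lipid is mostly uncharged and PEG screens the surface. With size and encapsulation unchanged, go ahead and transfect at your usual dose.

Near-neutral particles barely move in the electric field, so the reading is inherently noisy, and small differences in PBS dilution, pH or electrode condition add to that. If you want comparable numbers over time, use the same buffer dilution (0.1× PBS is common), average three readings and check that the reported conductivity is similar.

The changes that would deserve a second look are:

- The zeta potential moves reproducibly by about 10 mV or more in the same buffer.
- The diameter grows by around 20%, or encapsulation falls by about ten percentage points.
- Expression drops at the same dose in healthy cells.

For routine HEK293 work, expression is the most useful of these, because mRNA can lose activity in storage while the particles still measure normally.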